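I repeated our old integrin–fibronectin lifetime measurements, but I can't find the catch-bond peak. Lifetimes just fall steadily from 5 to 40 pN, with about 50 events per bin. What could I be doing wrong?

I'd first suspect that you're timing a different bond, either a weak protein anchor or nonspecific sticking, since both usually give steadily falling lifetimes. Add a blocking antibody or 5 to 10 mM EDTA. If adhesion barely drops, remake the surfaces with fresh integrin and blocker. If it disappears, binding is specific, but the anchor could still be breaking first. Measure the capture linkage alone, and switch to biotin or covalent attachment if its lifetimes resemble yours.

Next, consider the integrin's activation state, since more active integrin lives longer at low force and can obscure the rise. Match the old construct, contact time and cations exactly, making any manganese solution fresh.

Multiple bonds can also inflate the low-force lifetimes. Dilute the ligand until fewer than 20% of contacts adhere, and keep only single-step ruptures.

Before collecting more, run the old raw data through your current analysis. If that peak vanishes too, look at the lifetime cutoff, force zero and binning. Fifty events gives roughly 15% error per mean at best, enough to see a strong peak, but wide bins can blur it.

For the repeat, recalibrate and use 3 to 5 pN bins across 10 to 30 pN, with the old protein lots alongside if any remain. Match the loading rate in the old traces too, since lifetime at a given force may depend on how quickly that force was reached.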